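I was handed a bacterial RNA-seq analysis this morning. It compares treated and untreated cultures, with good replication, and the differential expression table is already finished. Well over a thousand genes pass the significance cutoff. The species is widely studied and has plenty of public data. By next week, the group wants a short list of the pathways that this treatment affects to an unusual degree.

To call a change unusual, I need each gene's usual range, its transcriptional plasticity (TP). Otherwise I will mostly rediscover stress genes and overlook constrained metabolism. Our replicates only tell me about noise, so my first job is to collect several hundred same-species samples from diverse conditions.

After normalizing and filtering them, I'll fit the standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Each gene's residual plus the average fitted value gives its TP.

If absolute log2 fold change (LFC) rises with TP among our significant genes, I'll fit log10|LFC| against log10(TP), with span 0.5, for each direction separately. I'll rank by sign(LFC) × (10^e + 10^m), using the residual e and that direction's mean fitted value m. Score magnitude should then be nearly uncorrelated with TP.

I'll compare enrichment before and after, remembering that a vanished pathway may simply be responding as much as expected. I can't claim this beats Wald ranking, so I'll present both and flag new hits for independent confirmation.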